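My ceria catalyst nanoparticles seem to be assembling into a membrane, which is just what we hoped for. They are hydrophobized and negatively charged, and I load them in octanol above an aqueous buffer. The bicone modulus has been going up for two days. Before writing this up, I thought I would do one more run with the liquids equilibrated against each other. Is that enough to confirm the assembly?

No. Dissolved water may aggregate your ceria, dropping sediment onto the interface that the bicone reads as a membrane. Equilibrating the liquids could accelerate this. That explanation comes indirectly from silica, so test it yourself.

Keep dispersions in dry, damp and saturated octanol, and dry octanol over buffer, for two days in vessels matching your cell's material and depth. Monitor cloudiness and supernatant concentration. If water promotes settling, interpret only dry-start readings before deposits form. Separately, compare pendant drop tension with particle-free oil. Cloudiness and unchanged tension would make sediment the probable cause of your rise.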